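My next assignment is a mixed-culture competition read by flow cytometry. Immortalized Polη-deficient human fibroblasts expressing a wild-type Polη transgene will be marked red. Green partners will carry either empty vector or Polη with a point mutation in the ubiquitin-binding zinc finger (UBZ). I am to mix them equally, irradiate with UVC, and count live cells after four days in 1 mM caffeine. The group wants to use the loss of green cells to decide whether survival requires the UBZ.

Sharing a dish will even out dose and handling, but I am still measuring rescue by ectopic Polη in deficient fibroblasts. In that setting a UBZ point mutant can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the domain. However precisely I count, the planned mixtures could miss substantial UBZ-independent protection.

I need two more green lines. One gets residues 1–511 with an artificial C-terminal nuclear localization signal. The other gets full-length Polη mutated in PIP2, since the truncation loses that PCNA-binding motif too. I'll match expression and localization signals, check abundance and nuclear entry, and add a green wild-type control for color effects.

For each mixture, I'll divide the green-to-red ratio after UV by the ratio in its unirradiated, caffeine-treated twin. The vector and wild-type mixtures will mark no rescue and full rescue.

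I also need chromatin association, from unmixed cultures. Foci would mislead me, because PIP2 mutants reach chromatin without forming them. I'll harvest 3 hours after 15 J/m² UVC and extract with 0.5% NP-40 and 150 mM KCl. Then I'll treat the pellet with 2.5 U micrococcal nuclease for 10 minutes at room temperature and immunoblot what is released.

If the designs disagree, I won't know why. The substitution could have a side effect, or the truncation could evade a real need for ubiquitin binding, perhaps by losing an inhibitory region. It also promotes PCNA ubiquitination less well, so I can't assign its shortfall from wild type to the UBZ alone.

If both lines drop out like vector and the truncation retains polymerase activity, I'll say the domain is probably needed. If only the truncation holds its ground, I'll report a construct-dependent requirement and build a UBZ-only deletion before we claim more.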